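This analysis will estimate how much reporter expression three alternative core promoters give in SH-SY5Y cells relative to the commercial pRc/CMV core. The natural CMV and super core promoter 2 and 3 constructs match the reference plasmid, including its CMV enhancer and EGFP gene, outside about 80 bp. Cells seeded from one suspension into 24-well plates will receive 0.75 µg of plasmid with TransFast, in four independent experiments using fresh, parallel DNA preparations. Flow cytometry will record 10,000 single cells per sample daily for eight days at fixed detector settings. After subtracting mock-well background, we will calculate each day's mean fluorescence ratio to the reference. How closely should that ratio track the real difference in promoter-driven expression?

The cytometer responds to mature EGFP plus cellular autofluorescence. EGFP per cell depends on how much plasmid arrives, how well it is expressed and how quickly the protein is lost. If the four cores were equally active, all ratios should sit near one unless something else differed between constructs.

Unequal DNA delivery is the obvious candidate. To mimic a twofold promoter effect, one plasmid would have to be delivered about twice as well across all four experiments. Lipid-mediated uptake depends mainly on DNA amount, size, topology and purity, and a change of about 80 bp in several kilobases barely affects these. Fresh, parallel preparations and a shared cell suspension leave mostly random variation, perhaps 10 to 20 percent as a rough estimate, which could blur only small differences.

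Autofluorescence could hide a difference by pulling ratios toward one, but mock subtraction removes that offset. Untransfected cells dilute each mean by a similar factor, which cancels in the ratio. As division dilutes the plasmid, the last days will be noisier, although CMV-enhanced expression should remain well above background for much of the course.

EGFP also persists for a day or more, so each reading reflects accumulated expression. Because the protein is identical in all constructs, this smooths changes over time without favouring any promoter.

The ratio should therefore track the real difference in promoter-driven expression closely, to within ordinary transfection scatter, provided the brightest cells remain on scale. Differences of roughly 1.5-fold or more should be clear, with the best precision around the expression peak.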